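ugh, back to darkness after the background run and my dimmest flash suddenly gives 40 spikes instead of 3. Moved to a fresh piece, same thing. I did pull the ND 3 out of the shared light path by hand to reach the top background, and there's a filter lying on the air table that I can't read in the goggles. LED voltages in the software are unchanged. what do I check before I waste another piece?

The ND 3 is almost certainly still out, and is probably the filter on the table. Without it, every flash is about 1,000 times brighter at the same LED voltage, which would explain 40 spikes in both pieces.

1. Stop the flashes and block the light path. Cover the chamber and close up your stored tissue before using any light.
2. Check the ND 3's slot by feel or through the goggles. An empty slot all but settles it.
3. Take the loose filter out of the room, holding it by the edges, and read the label. Don't judge by how dark it looks in the goggles, because many ND filters transmit differently in infrared. If it is unlabeled, check with a photodiode that it cuts your stimulus LED about a thousandfold.
4. Reseat it fully in its original position and orientation. If you can do so without exposing tissue, compare the output with your calibration, using a long, bright step if the dimmest flash is unmeasurable.
5. Leave the current piece in darkness for 20 to 30 minutes, probing occasionally with the dimmest flash. If it returns to a steady 3 or so spikes with normal spontaneous firing, carry on. A piece that only saw a few of these flashes has a good chance of being fine. If it saw your brighter flashes or backgrounds and stays insensitive, replace it, since isolated retina regenerates little bleached pigment.

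If the ND 3 turns out to be seated already, identify the loose filter anyway, since another may have come out with it. If all the filters are right, check whether the LED driver's range or gain switch changed for the top background, and measure the output before mounting more tissue.

Note now which files were recorded after you pulled the filter, because they may be usable with corrected intensities. A tactile tape tag on its holder will let you recognize it in the dark next time.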